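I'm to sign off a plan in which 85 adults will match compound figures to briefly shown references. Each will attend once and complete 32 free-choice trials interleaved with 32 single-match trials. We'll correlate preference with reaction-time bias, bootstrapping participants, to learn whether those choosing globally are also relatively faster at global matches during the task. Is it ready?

One visit and internal resampling make me pause. Resampling misleads when a claim extends across something it never varied, as when a network layer's match to a brain region survives new listeners but fails under a new metric. In my field, split-halves can favour directed letter bias, which retests at just 0.3–0.4, over matching, which may reach 0.7.

But that mistake requires a claim about another day. We're asking whether two scores converge while being measured together, and one session is the standard, sufficient design for that.

I'll approve it as written. We'll average global (+1) and local (−1) choices, take median correct local minus global reaction time from the single-match trials, and report their correlation with its bootstrap interval.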